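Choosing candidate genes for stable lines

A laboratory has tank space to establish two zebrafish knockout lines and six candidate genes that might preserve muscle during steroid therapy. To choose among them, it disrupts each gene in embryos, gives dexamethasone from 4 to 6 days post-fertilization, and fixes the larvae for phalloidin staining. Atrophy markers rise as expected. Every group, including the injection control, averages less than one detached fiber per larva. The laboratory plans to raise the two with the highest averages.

Nearly every score is at the floor even though the atrophy program is active. Ranking such values would allocate months of breeding largely by chance. Resting larvae probably strain their muscles too little to separate fragile fibers from sound ones, so the choice should await a repeat that ends with heat-stimulated swimming.

At the close of dosing, unanesthetized larvae are held at 39 °C for one hour, then anesthetized, promptly fixed, stained and scored blind. Every candidate and the injection control need drug and vehicle groups, both heated and unheated, each with at least 20 larvae across three experiments. The conditions are provisional and should be tuned until drug-treated injection controls show mild detachment while their vehicle counterparts remain almost intact.

Priority goes to genes whose disruption most increases steroid-dependent detachment relative to the injection control. Damage with heat and vehicle alone indicates fragility independent of the drug, while low scores in poor swimmers are inconclusive. The resulting ranking reflects susceptibility under heat, which includes direct stress on proteins.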